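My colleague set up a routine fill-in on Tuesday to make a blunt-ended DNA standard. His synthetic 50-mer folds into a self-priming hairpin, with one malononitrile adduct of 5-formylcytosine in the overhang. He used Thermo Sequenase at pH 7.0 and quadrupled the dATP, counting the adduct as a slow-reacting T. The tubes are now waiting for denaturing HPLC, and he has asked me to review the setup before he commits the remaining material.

I would redo this with dGTP in excess. Reading as T does not mean that A gives the smoothest copying. Under his conditions G competes for the same position, and it is the strands receiving A that tend to stall. His supplement therefore promotes unfinished hairpins. He should cut dATP to 37.5 µM, bring dGTP to 150 µM, supply each pyrimidine nucleotide at 75 µM and allow two hours at 60 °C. Some stalling may remain, and evidence for hairpins is lacking, so he should compare both preparations by HPLC before scaling up.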